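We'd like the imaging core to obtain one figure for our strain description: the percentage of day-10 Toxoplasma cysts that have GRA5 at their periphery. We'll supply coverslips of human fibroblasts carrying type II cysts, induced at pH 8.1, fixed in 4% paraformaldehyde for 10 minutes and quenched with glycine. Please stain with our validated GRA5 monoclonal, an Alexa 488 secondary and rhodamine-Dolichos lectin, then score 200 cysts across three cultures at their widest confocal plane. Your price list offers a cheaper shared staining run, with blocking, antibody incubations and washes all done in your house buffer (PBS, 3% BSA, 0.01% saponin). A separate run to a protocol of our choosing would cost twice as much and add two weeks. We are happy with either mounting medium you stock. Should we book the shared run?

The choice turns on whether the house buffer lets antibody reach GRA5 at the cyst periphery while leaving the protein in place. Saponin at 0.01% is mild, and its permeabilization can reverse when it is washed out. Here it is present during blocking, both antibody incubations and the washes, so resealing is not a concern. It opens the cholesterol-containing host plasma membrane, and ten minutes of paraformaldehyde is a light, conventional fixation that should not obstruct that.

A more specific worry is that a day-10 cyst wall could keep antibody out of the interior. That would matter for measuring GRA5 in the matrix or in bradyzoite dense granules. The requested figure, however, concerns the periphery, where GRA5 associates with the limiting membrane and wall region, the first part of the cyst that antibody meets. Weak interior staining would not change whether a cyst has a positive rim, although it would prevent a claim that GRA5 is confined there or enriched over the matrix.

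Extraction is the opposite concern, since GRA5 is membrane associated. The features that make access easy could also favor that loss. The target sits on the most exposed part of the cyst, the fixation is light, and a detergent that binds membrane cholesterol is continually renewed. Being gentler than Triton X-100 does not establish that saponin is gentle enough, and the requested percentage would fall with every rim removed.

Argument alone cannot decide between adequate access and excessive extraction, so the choice has to rest on how mature cysts are found to behave. When 0.01% saponin stays in all the buffers, many day-10 cysts, potentially most, lose their peripheral GRA5. A single short treatment preserves the rim, and both antibody and Dolichos still reach the periphery at this age despite the later absence of detergent. Triton makes the loss worse.

The separate run is therefore worth the doubled cost and the delay. Request one 10-minute treatment with 0.01% saponin, then wash it out and carry out all blocking, staining and washing without detergent. Either mounting medium will serve. Experience across strains is limited, and one matched coverslip processed in the house buffer would show how much this strain loses. The published percentage should come from the briefly treated coverslips.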